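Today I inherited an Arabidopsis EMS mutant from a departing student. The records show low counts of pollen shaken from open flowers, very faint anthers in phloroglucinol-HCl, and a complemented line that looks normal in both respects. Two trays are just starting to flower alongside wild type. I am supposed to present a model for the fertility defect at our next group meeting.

These counts arise from grains that both survived development and escaped the anther, so death and trapping can give me the same number. The color arises mainly from coniferaldehyde residues, so it can fade in lignified anthers that open normally. Complementation would correct both traits even if they were independent. I therefore have no grounds yet to call a dehiscence defect probable.

My main job is to look inside, using three or more plants per genotype. I will stain sections from stages 11 to 13 with toluidine blue, checking for septum opening at 12, stomium opening at 13 and late pollen loss. I will also treat whole anthers with Alexander stain to distinguish purple grains from aborted green husks. Pollen held behind a closed or late stomium means failed dehiscence, whereas husks in a punctual anther mean abortion.

For lignin, I will compare cleared endothecium at fixed confocal settings, exciting at 405 nm and collecting at 420–530 nm. Undiminished autofluorescence would suggest changed composition. Meanwhile, my slide will say that the cause is undetermined.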